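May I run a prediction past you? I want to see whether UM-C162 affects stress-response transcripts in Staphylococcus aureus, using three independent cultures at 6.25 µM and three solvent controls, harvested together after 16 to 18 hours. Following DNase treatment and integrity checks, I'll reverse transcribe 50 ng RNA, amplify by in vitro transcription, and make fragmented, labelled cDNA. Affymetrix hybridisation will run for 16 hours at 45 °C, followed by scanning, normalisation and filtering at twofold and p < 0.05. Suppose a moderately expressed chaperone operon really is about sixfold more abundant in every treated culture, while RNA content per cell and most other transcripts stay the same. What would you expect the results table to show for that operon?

Each probe set responds to the amount of complementary labelled cDNA, so it measures a transcript's share of your input RNA after amplification. Because RNA per cell and most other transcripts are unchanged, a sixfold rise per cell is also about a sixfold rise in that share. Without real induction, the operon would sit near a ratio of one.

Amplification and hybridisation do favour some sequences over others, which could in principle distort the result. But you are comparing each sequence with itself in identically processed samples, so those efficiencies largely cancel. To push a sixfold change below your cutoff, they would have to work more than threefold against the treated samples specifically, which is implausible with equal inputs of intact RNA. Normalisation could hide or invent changes if much of the transcriptome shifted together, but your stable majority is just what it needs.

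The more realistic effect is compression. Background and cross-hybridisation add signal to both groups, while very bright probes can saturate. For background alone to reduce sixfold to twofold, it would have to be four times the operon's true control signal. A moderately expressed operon should be well above that floor and have room to rise, so I would expect only modest shrinkage.

Your table should show the operon's genes upregulated together, at roughly four- to sixfold, or a log2 ratio of about 2 to 2.6, with some variation between probe sets. With that rise present in all three treated cultures, they should pass both the twofold and p < 0.05 filters.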